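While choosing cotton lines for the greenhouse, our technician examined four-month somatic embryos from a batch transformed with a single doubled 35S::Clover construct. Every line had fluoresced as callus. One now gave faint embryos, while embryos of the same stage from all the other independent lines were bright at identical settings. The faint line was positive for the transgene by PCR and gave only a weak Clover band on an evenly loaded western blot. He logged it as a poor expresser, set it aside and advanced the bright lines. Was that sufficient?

Yes, his decision is sound. The fluorescent protein itself comes under suspicion when it loses brightness after differentiation across independent lines. G3GFP behaves that way in cotton, looking strong in callus and pale in embryos even though doubled 35S remains capable of strong expression. Here every line carries Clover, and all but one are bright at the very stage in question. The variant has plainly come through embryogenesis, so the fault belongs to that one line.

His PCR shows that the transgene is present, and the blot supports low protein abundance as the reason for the faint image. An insertion effect or silencing could be responsible. The entry "poor expresser" rightly leaves that open, and choosing greenhouse material does not require settling it.

He should continue with several bright lines, check their roots and young leaves, and confirm that fluorescence segregates with the transgene in the next generation. Neither a new reporter nor a side-by-side regeneration of different variants is called for.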